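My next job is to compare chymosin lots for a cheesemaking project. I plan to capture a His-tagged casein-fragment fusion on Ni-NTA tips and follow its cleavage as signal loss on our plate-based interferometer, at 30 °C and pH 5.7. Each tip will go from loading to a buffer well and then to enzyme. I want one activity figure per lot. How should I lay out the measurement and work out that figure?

Subtracting the first wash slope could make every lot look too weak. With His6-MBP-fluorescent protein substrates near pH 5.5 in short BLItz runs, signal falls in a first tube wash and stops falling in a following drop. That might reflect the drop or just the loss of loose protein. For my fusion in warm plate wells, it is a risk to check.

I will first move a loaded tip through successive fresh buffer wells, for 60 seconds each, and compare slopes without the transfer jumps. That will show whether drift fades with washing.

Then I will run a buffer blank and fully inhibited chymosin beside the lots, with identical loading, washes and timing. These measure drift during the reaction itself. If it is negligible beside cleavage, wells are fine. If it persists, I will subtract the matched blank and try a pH just above 6, provided that the enzyme works well there.

For each lot, I will report its initial rate of signal loss minus the blank's rate over the same interval.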